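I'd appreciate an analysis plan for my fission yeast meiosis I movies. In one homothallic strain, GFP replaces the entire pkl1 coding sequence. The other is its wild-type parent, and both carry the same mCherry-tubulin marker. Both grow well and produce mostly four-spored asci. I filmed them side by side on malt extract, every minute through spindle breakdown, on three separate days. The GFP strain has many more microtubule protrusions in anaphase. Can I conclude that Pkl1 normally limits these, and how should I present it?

Go ahead with a standard comparison of deletion and wild type, and interpret the extra protrusions as a consequence of losing Pkl1. GFP complicates such work when it is fused to a motor that is then assumed to function normally, since a fusion can pass growth and spore checks yet falter in meiosis I. Your GFP replaces the whole coding sequence, so there is no motor fusion to validate. The parent has native Pkl1, and the tubulin marker and medium are shared.

1. Hide the genotype labels and score the red channel alone.
2. Define a protrusion before you begin, and record whether each zygote shows one between anaphase onset and breakdown.
3. Report the affected fraction for each strain with its cell count and confidence interval, showing each day separately.
4. Compare strains with a test that accounts for day, such as the Cochran–Mantel–Haenszel test.

Show a representative time series for each genotype beside the plot. As with any deletion, an independent isolate or rescue with the wild-type gene will strengthen the attribution.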